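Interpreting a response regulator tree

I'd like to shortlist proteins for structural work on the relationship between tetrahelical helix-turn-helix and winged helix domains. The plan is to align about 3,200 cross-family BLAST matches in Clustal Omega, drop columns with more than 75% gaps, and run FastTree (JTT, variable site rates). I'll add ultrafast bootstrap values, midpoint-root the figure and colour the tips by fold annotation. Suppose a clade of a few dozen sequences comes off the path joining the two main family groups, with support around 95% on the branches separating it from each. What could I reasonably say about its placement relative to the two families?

The first consideration is whether midpoint rooting creates the placement. JTT is a reversible model, so the inferred tree is unrooted. One supported branch separates the first family from the clade plus the second family, and the other separates the second family from the clade plus the first. Moving the root changes neither split. It can change which family appears to be the clade's sister, or whether the clade looks early-diverging, so rooting limits claims about ancestry without undermining the placement itself.

A second consideration is which residues supply the signal. In full-length response regulators, the receiver domain provides much of the reliably aligned sequence, while the two kinds of DNA-binding domain may align poorly. A divergent receiver attached to an ordinary output domain could therefore occupy this position. That is plausible enough to prevent any inference of an intermediate fold, although the clade remains worth examining.

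Finally, long branches or fragmentary sequences can settle between large groups, and bootstrapping does not reveal systematic alignment or model error. This would become a serious concern if the clade had an unusually long stem or poor C-terminal coverage, but nothing described suggests either.

It is reasonable to say that the clade is a distinct lineage branching between the two main groups in the unrooted tree, nested within neither, with about 95% ultrafast bootstrap support for each separation. That makes it a sensible shortlist for structural work, without showing that its members are ancestral or structurally transitional. The best candidates are complete sequences spanning the clade's diversity and fold annotations, especially those whose isolated C-terminal domains show similarity to both families.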